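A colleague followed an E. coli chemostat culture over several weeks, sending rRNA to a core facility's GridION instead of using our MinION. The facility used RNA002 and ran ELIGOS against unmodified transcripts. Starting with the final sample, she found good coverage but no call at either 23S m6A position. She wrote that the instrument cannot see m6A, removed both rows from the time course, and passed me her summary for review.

Deleting both rows could erase a real decline in RlmJ methylation. Detectability belongs to the individual site: this workflow normally calls m6A2030 while missing m6A1618, the three m5C sites and m4Cm1402. Experience elsewhere is mixed, so she should check her day-zero sample with identical processing. Sites blank from the start remain undetermined. If A2030 is called initially and later disappears, she should report a candidate reduction, see whether its error rate falls towards the unmodified control's, and confirm with a site-specific assay such as SELECT.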